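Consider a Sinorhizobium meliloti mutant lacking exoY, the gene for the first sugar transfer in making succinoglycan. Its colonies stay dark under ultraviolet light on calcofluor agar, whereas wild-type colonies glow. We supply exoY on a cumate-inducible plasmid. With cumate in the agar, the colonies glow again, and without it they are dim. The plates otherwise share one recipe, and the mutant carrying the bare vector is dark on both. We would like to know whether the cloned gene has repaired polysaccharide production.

The inducer here is cumate, an aromatic acid, and that is the first thing a polysaccharide geneticist would check. Had we induced with a sugar, we would have been handing a possible raw material to cells with a defect in sugar handling. Such cells can sometimes recover without the missing gene, even by routes that nobody has mapped. Cumate adds no sugar, so our two sets of plates offer the same carbohydrates, and we can read them at face value.

Do the routine scoring. Streak the wild type, the bare-vector mutant and the complemented mutant on shared plates, using several independent transformants. Let them grow to similar density, photograph them at one exposure, and compare their fluorescence. The complemented strain glows upon induction and the bare-vector strain stays dark, so we credit exoY with restoring production.

The faint signal without cumate is probably promoter leakage, and it agrees with that conclusion because the vector alone gives none. There is no reason to rebuild the construct or try other carbon sources.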